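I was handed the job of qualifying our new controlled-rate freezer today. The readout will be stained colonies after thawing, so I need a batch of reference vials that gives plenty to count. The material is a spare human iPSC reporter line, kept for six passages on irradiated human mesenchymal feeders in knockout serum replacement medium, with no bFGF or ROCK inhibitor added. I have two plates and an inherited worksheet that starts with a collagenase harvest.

Above all, I should try dissociating these cells with Accutase before freezing. The worksheet assumes that clumps recover best, but with this feeder and medium combination they can leave fewer colonies than single cells. I could end up blaming the freezer for nearly empty wells.

I'll give each PBS-rinsed well 1 ml of Accutase at 37°C, checking dispersal at around nine minutes. Then I'll triturate gently, dilute with roughly 4 ml of medium, strain, count and pellet at about 200 × g for five minutes. Each well goes into one vial of our DMSO mix.

The recovery plates need fresh mesenchymal feeders and no bFGF at any point. Supplementing could cost me a large share of the colonies, and delaying it for two days would only partly help.

Support for this is slim, so I'll pilot both harvests in the old freezer. Around day 12, I'll average the undifferentiated alkaline phosphatase-positive colonies across triplicates and divide by the share of a source well plated in each. I also want markers and a karyotype, in case dissociation enriches an abnormal clone.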